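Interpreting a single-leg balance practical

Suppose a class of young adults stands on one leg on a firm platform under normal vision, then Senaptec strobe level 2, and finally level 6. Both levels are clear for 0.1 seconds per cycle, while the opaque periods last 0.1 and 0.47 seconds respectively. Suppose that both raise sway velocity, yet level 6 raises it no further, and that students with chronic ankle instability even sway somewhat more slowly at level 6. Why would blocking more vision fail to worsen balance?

Begin by testing the two levels in both orders, because their numbers do not establish which is harder. In this stance, with level 2 first, level 6 can fail to add any sway. Slower sway at level 6 can also occur in chronic ankle instability, although the evidence for that reversal is thin.

The reason is unknown. Faster flicker may itself be destabilizing, or the additional darkness may remove little useful information. The strongest rival explanation is practice, which could conceal the difficulty of the level presented second.

What is certain is that the dial changes two quantities. With times in seconds, the occluded fraction equals opaque / (clear + opaque), and frequency equals 1 / (clear + opaque). Level 2 therefore gives 50% at 5 Hz, and level 6 gives 82.5% at 1.75 Hz. No difference between them can be credited to occlusion alone.

Repeat the practical as follows.

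1. Where safe, start half of each group at level 2 and half at level 6. Include eyes-open and eyes-closed trials.
2. Record every failed attempt. Discarding failures may hide the worst sway, and repeats add practice and fatigue.
3. Express each person's sway velocity as 100 × (strobe − normal vision) / normal vision.
4. Analyze the levels as categories, reporting occlusion and frequency for each. Test the group-by-level interaction before pooling, which can hide a difference between students with and without instability.
5. Compare sway and failures across orders. If the first level is worse whichever it is, add familiarization.
6. If level 6 is otherwise no harder, try milder settings or flicker-free dimming. Neither is a proven fix, so check them in the same way.

Teach the levels as graded steps only if level 6 proves reliably harder in both orders. Until then, use one level to demonstrate a visual challenge, and progressively softer foam to demonstrate rising difficulty.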